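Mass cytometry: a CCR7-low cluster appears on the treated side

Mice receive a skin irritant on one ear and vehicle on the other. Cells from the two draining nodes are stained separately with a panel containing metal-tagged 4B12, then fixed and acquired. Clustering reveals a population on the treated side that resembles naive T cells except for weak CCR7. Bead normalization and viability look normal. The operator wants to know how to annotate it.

Such a cluster can arise when ordinary T cells leave the dissection dish with chemokine still bound to CCR7. CCL19 in particular interferes with 4B12, whatever label the antibody carries. The software then separates cells by occupancy, and neither bead normalization nor a same-mouse control corrects it. Before naming a new population, repeat the stain on fresh cells with and without an acid wash.

**Check the effect.** The evidence is limited and inconsistent across laboratories. Confirm that CCL19 loading on ice dims your control cells. Then titrate the wash below over roughly 15–60 seconds, selecting the briefest treatment that recovers their signal without compromising survival, lineage markers or CCR7 on unloaded cells.

**Run paired aliquots.**

1. Hold unfixed suspensions on ice, because a warm rest lets ligand dissociate and receptors recycle.
2. Make acid and mock portions from both nodes of every mouse. For each, prepare a background tube lacking only 4B12.
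3. Resuspend the acid portion in ice-cold 0.2 M acetic acid containing 0.5 M NaCl, and the mock portion in neutral buffer. Do this before any antibody, including barcoding antibodies.
4. Quench immediately with plenty of cold buffered medium, then wash twice.
5. Apply the same viability stain and panel throughout, cold where practical, then fix and acquire.
6. Gate equivalent subsets without using CCR7. Calculate S as median intensity minus background, and use 1 − S(mock)/S(acid) as an approximate masking index. Present both signals and test whether washing alters the difference between sides.

**Interpret the change.** Recovery to the washed vehicle level suggests that the cluster consists of naive cells with occupied receptors. Convergence caused by falling vehicle signal suggests acid injury. A residual deficit calls for permeabilized staining and mRNA measurement, because internalization and lower synthesis may also contribute.

Verify the cause by assaying CCL19 in both nodes. Any claim about retention also needs node and ear cell counts, or an egress assay.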